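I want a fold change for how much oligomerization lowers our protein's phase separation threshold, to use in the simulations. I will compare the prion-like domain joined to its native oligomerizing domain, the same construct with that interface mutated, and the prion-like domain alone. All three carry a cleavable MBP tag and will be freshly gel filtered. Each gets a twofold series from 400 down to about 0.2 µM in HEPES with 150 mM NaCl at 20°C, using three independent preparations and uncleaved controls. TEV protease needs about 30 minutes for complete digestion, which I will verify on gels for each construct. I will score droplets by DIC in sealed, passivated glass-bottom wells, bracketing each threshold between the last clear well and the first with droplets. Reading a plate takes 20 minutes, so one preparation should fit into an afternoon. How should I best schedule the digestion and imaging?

My simulations need a ratio of equilibrium thresholds, whereas a plate tells me which wells have visible droplets at the moment I look. The gels will establish that the tag is off by 30 minutes, provided they include the most concentrated wells. Sealing limits evaporation, passivation limits surface effects, and fresh gel filtration removes old aggregates. None of that tells me how long droplets take to appear after cleavage.

Would that delay be the same for all three constructs? Oligomerization should lower the threshold by linking several sticky domains, and it may help nucleation. But it also moves the decisive wells to low concentrations, where there is little material, clusters meet rarely, and droplets stay small. Even a droplet one micrometre across settles only a fraction of a millimetre per hour. A well just above a threshold of 1 µM could therefore look clear for hours, while one just above 100 µM has roughly a hundred times more condensed material to show.

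An early reading could then overestimate the native construct's threshold most. If I missed two of its wells, a true fortyfold change would read as tenfold, and all three preparations could agree on it. Slow nucleation in the other constructs could instead inflate the ratio. I cannot assume these delays cancel, so equal timing is insufficient, and the 20 minutes spent reading is probably the smaller problem. Waiting has its own cost, since prion-like domains can age into aggregates, which I must not score as droplets.

I will start the digestions together and read the same sealed plate, in the same order, at about 1, 4, 20 and 24 hours. I will calculate the fold change only once every bracket has stopped moving and the droplets still look liquid, then use that interval for the other preparations. I cannot yet be sure such a window exists. If it does not, I will report a time-dependent apparent ratio and keep it out of the equilibrium model.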